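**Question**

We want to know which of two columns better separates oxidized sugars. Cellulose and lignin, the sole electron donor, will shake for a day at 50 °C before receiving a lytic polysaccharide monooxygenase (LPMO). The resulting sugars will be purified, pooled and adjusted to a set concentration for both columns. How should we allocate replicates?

**Model answer**

The ingredients stand together before use, and standing can change a sample, as when apolipoprotein F detaches from its carrier particles in long-frozen plasma. Warm premixing of lignin and cellulose can, for unknown reasons, yield less oxidized sugar than adding them fresh with enzyme. Reports vary, so anyone measuring yield should check both schedules.

To mislead us, though, that loss would have to reach the comparison. Both columns receive the same pool at a fixed concentration, whatever the original yield. Prepare the digest as planned and spend the replication on injections, perhaps five per column on the same day, comparing the resolution of neighbouring peaks.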